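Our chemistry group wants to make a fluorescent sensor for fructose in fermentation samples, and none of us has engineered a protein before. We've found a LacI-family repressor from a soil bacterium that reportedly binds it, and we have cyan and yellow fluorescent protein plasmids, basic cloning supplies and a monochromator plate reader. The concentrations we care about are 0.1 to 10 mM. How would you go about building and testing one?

I'd sandwich the repressor's sugar-binding domain between CFP and YFP and screen for a fructose-dependent FRET change.

1. Confirm binding first, since many fructose repressors actually recognise fructose-1-phosphate. Try a tryptophan fluorescence titration on purified protein.
2. Use an AlphaFold model to remove the DNA-binding domain and hinge, usually about 60 N-terminal residues.
3. Build 10 to 20 His-tagged fusions, varying the domain boundaries and using linkers of zero to six residues.
4. Express in E. coli BL21(DE3) overnight at 18 °C with 0.2 mM IPTG, then purify on nickel resin.
5. Titrate about 0.5 µM sensor with 0.001 to 100 mM fructose at pH 7.5. Excite at 430 nm and divide emission at 528 nm by that at 478 nm. A reproducible 10% change is a good start.
6. Aim for a Kd near 1 mM, which just spans your range. If binding is tighter, simply dilute your samples.
7. Test glucose, sucrose, ethanol and fructose-spiked broth. Clarify and buffer samples and subtract sensor-free blanks, because broth fluoresces and acid quenches YFP.

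If nothing responds, insert one fluorophore into a surface loop so that the pair sits on opposite lobes. Validate against an enzymatic fructose kit, which is also the better choice if you just need concentrations, as the sensor could take months.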